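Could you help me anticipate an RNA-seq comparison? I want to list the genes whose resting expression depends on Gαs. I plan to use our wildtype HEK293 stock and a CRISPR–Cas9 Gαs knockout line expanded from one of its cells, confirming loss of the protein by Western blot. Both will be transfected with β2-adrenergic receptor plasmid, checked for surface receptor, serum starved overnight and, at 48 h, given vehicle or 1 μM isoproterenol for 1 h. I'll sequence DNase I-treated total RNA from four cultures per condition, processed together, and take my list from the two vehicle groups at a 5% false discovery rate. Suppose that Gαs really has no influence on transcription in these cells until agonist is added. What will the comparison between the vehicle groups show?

It will very probably show many differentially expressed genes, plausibly hundreds or more, even though none of them depends on Gαs.

The knockout line descends from a single cell, whereas your wildtype stock is a mixed population. HEK293 cells are aneuploid and vary in chromosome copy number and epigenetic state, so any clone carries its founder's peculiarities, plus whatever it acquired during editing and expansion. Your four knockout cultures all share those features. They measure culture-to-culture variation, which is small, so the clonal differences will come out as highly significant. The 5% false discovery rate offers no protection, because these are real differences between the lines. The Western blot confirms that Gαs is gone, but cannot tell you that its loss caused them.

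To get the list you want, re-express Gαs at near-native levels in the knockout and compare it with the same clone carrying empty vector. Ideally, also compare several independent knockout clones with several control clones, treating the clone as the replicate. Keep genes that change consistently and revert on rescue.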